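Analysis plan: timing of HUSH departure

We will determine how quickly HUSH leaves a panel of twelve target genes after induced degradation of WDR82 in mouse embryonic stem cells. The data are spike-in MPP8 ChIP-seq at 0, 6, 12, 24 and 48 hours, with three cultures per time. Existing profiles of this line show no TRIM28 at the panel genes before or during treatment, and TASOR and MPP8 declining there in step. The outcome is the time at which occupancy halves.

MPP8 can misrepresent HUSH where it also binds independently, chiefly at TRIM28-bound LTR elements. At such sites it may increase as the complex departs, so TASOR must be measured in each condition and the sites separated by TRIM28 status. Our panel has no TRIM28 before or during treatment, and the two subunits already track one another there. We will therefore use MPP8 as the occupancy measure, with no additional ChIP.

1. We will fix the twelve peak intervals from untreated cells and count reads within them at every time.

2. We will correct for background and scale each library by its spike-in.

3. For each gene and culture, we will calculate log2(signal at time t/signal at time zero).

4. We will interpolate the time at which this value crosses −1 and report the mean and spread across cultures. Genes that never cross will be listed as exceeding 48 hours.

The results will be described as HUSH loss from these genes. The conclusion will not extend to TRIM28-bound repeats elsewhere in the genome.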